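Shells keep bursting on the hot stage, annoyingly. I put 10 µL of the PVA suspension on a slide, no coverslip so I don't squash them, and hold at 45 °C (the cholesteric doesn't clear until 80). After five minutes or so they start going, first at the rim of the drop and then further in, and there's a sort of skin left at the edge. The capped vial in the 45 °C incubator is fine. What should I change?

Seal the sample, because the drop is almost certainly drying out. Evaporation is fastest at the rim, where the PVA concentrates into the skin you see. Shells there get squeezed by the thinning film and meet an increasing osmotic imbalance, and the damage then moves inward. Your capped vial shows that 45 °C itself is fine.

You can cover them without squashing them:

1. Make a chamber about twice as deep as your largest shells, using a silicone gasket, an adhesive imaging spacer or stacked double-sided tape with a hole cut in it.
2. Fill it completely with suspension, using a wide-bore or cut pipette tip. You will probably need more than 10 µL, since a well 8 mm across and 0.5 mm deep holds about 25 µL. If you need extra liquid, take it from the same vial, as plain water changes the osmotic balance.
3. Lower a coverslip gently from one side, avoiding bubbles, which expand on heating and push shells around.
4. Seal the edges with vacuum grease. Avoid nail varnish, whose solvents can get into the liquid crystal.
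5. Warm at a few degrees per minute and watch shells near the middle.

Count the intact shells at the start and after 30 minutes at 45 °C. If you still lose some near an edge, look for air creeping in, which means a leak. If only the largest go, or they look flattened, add another spacer layer.

If the chamber is fiddly, or you want to hold for hours, draw the suspension into a rectangular glass capillary with similar clearance and seal both ends. For a quick look, a filled cavity slide with a greased coverslip also works well. Either way, start with a fresh sample from the vial, since survivors in the dried drop have already been stressed.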